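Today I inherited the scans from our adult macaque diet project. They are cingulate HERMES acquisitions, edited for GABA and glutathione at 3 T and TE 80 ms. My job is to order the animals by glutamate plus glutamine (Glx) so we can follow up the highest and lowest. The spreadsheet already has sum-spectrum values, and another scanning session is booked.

Sorting that column could select animals partly by linewidth. In adult humans, sum Glx can depend on linewidth and usually has a higher coefficient of variation than GABA difference Glx, despite keeping all transients unsubtracted. Neither reliably matches short-TE PRESS rankings, and rescaling reorders nobody.

I will add same-voxel PRESS next session and select on that. Human findings are mixed and may not transfer to macaques, so I will check each measure's SD/mean and linewidth correlation, accepting HERMES only if its consistency intraclass correlation with PRESS exceeds about 0.75.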